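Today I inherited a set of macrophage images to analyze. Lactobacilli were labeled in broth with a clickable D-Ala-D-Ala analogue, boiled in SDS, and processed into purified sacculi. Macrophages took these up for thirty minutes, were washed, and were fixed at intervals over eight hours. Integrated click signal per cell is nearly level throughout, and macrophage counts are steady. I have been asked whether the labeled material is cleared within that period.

The amount of label in a wall reflects both what is being added and what is being removed. With live intracellular bacteria, dipeptide probe left after washing can keep replacing lost label, even against excess unlabeled D-Ala-D-Ala. A level trace could then conceal fast turnover. I would have to chase under a reversible incorporation inhibitor and look for returning signal after withdrawing it.

These macrophages, however, ate purified sacculi. Material boiled in SDS has no working enzymes to build peptidoglycan, and macrophages make none themselves. Incorporation is already zero, so an inhibitor would have nothing to stop.

I will analyze the existing images in the normal way. I will subtract background, integrate fluorescence per macrophage, average within each replicate, and plot the fraction of starting signal against time. The level curve means that most label remains in the cells for eight hours. I will report that fraction with its uncertainty. There is too little decline to fit a useful clearance half-life, so I will simply say that it exceeds the observation period.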